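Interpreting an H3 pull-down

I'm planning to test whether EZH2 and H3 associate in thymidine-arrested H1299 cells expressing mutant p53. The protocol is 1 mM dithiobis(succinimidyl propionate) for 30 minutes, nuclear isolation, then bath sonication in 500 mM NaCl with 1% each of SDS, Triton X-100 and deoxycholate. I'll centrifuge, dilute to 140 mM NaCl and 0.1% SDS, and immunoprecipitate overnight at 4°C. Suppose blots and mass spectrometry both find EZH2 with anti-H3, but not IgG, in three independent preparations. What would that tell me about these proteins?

What I'd actually be detecting is EZH2 that stays attached, by any route, to something the H3 antibody captures. DSP links amines roughly 12 Å apart, so that route could be direct contact or a chain through SUZ12, EED or another histone.

If the proteins never associated in cells, could I still get this signal? My first thought is DNA, since there is no nuclease step and anti-H3 could retrieve chromatin fragments carrying distant passengers that IgG would miss. But DSP doesn't appreciably crosslink proteins to DNA, and 1% SDS with deoxycholate and 500 mM salt should strip most noncovalently bound protein, even allowing for Triton softening the SDS. Bridging would have to survive that treatment, so I doubt it would supply most of the signal.

Could the proteins instead meet during the overnight incubation? Dilution permits some rebinding, but PRC2 would need to survive or refold, then bind in dilute, detergent-rich lysate. That seems less likely than recovery of links already made. Without a cellular association, I'd expect EZH2 near IgG background. A sample without DSP would check this, with benzonase after dilution addressing DNA specifically.

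I'd conclude that EZH2 and H3 associate, directly or within a shared complex, in these arrested cells, as expected for a methyltransferase and its substrate. The result wouldn't establish direct binding, ongoing methylation or the genomic sites involved. Nor would it show dependence on mutant p53 or arrest, which needs comparisons with cells lacking the mutant and with cycling cells.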